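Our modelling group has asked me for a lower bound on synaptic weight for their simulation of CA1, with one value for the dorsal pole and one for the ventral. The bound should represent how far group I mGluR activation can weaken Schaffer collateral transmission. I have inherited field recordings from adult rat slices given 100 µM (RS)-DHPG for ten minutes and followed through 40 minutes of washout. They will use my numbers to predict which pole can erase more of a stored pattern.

The bound depends on maximal long-term depression (LTD), and these recordings cannot supply it. Although 100 µM nearly saturates receptor assays, it gives only about half-maximal LTD. The EC50 is near 120 µM dorsally and 70 µM ventrally, so I would set both floors too high and pass off a difference in sensitivity as part of the difference in capacity. I need new recordings.

1. I will give separate slices vehicle, 10, 30, 100, 300 or 1,000 µM for ten minutes, adding 3 mM dorsally. The dorsal maximum should take about 1 mM.

2. For 1 mM, I will dissolve 3.7 mg freshly in 20 mL of saline and check the pH. A 10 mM aqueous stock would dilute the saline by 10%.

3. I will keep one cutting method and take only the first four or so complete slices from each end.

4. Before treatment and 40 minutes into washout, I will stimulate at one to ten times threshold and fit a line to field EPSP slope against fibre volley amplitude. LTD (%) = 100 × (1 − gradient after / gradient before).

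5. I will fit LTD = maximum × C^h / (EC50^h + C^h), with C the concentration and h free, then compare the poles' maxima and EC50 values separately by extra sum-of-squares F tests.

6. Only if the top two concentrations agree and the plateau is well constrained will I hand over the bound, which is 1 − maximum/100 times the starting weight.

The evidence for these concentrations is limited, and millimolar selectivity is untested, so I must confirm that fibre volleys stay stable and that combined mGlu1 and mGlu5 antagonists prevent the depression. I will also tell the modellers that the bound describes one application measured at 40 minutes. Repeated applications or later times would need their own plateau check.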